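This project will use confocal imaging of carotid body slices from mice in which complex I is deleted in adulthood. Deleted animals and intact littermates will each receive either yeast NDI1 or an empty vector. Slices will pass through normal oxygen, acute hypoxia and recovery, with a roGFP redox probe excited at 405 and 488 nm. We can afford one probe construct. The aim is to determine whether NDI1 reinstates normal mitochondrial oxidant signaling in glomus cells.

The conventional endpoint would be oxidation in the intermembrane space, but both native and NDI1-supported responses produce it. They separate in the matrix, which NDI1 faces. Hypoxia normally lowers oxidants there, whereas with NDI1 it raises them, probably because the stalled enzyme leaks electrons.

Our primary endpoint will therefore be the direction of change in matrix-targeted roGFP. Vectors will carry no GFP marker. For each continuously imaged cell, we will compute background-corrected R = F405/F488 and subtract baseline R from its hypoxic value before reoxygenation. Positive differences will denote oxidation. We will verify recovery and a final response to 0.1 mM hydrogen peroxide.

All four groups will be analyzed separately, with cells nested within animals. Intact mice given NDI1 will count as treated, because the reversal also occurs with complex I present. Since prior evidence is sparse, pilot slices will supply the effect size and variance.

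Reversible matrix oxidation restricted to the NDI1 groups will be reported as altered compartmentalization. We will not infer that oxidants cause the rescue, because NADH signaling returns too.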